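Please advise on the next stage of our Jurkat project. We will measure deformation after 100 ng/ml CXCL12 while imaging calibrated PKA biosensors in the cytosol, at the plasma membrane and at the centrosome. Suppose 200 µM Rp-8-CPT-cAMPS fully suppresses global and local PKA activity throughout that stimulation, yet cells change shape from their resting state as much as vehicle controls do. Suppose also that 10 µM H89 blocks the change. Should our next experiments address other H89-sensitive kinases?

They should. The reason for hesitating over such a disagreement comes from CEM cells, where Rp-8-CPT-cAMPS spares PKA-dependent deformation at high CXCL12 and partly inhibits it at lower doses, possibly because strong stimulation supplies competing cAMP. Reducing the agonist is useful when you lack evidence that PKA stays inhibited. Your sensors would supply that evidence at the very dose that deforms the cells. An intact response with PKA switched off points to another H89 target.

First, list the H89-sensitive kinases that your Jurkat cells express, considering ROCK, MSK1 and S6K1. Next, inhibit each with a more selective compound from a different chemical class. Include unstimulated wells for every compound, and monitor viability so that sick cells aren't scored as inhibited. For any hit, check that 10 µM H89 reduces phosphorylation of that kinase's substrate in your cells. Finally, knock down the candidate and test whether deformation is lost.

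Stay at 100 ng/ml CXCL12 and order the inhibitor panel.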